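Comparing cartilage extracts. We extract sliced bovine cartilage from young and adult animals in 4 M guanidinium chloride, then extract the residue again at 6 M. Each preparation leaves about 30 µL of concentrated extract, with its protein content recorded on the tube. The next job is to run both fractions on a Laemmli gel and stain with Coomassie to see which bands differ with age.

Load these extracts without cleanup. Guanidinium precipitates dodecyl sulfate and upsets an ordinary run, but the following handling gives readable lanes.

1. Dilute everything to about 3 M guanidinium so that neighboring lanes run alike. Per 30 µL, add 10 µL of water to the 4 M extracts and 30 µL to the 6 M extracts. Recalculate protein concentrations before matching loads.
2. Mix 16 µL with 4 µL of 5× Laemmli buffer, boil, and load promptly to limit precipitation in the tube.
3. Run at 80 V until the wells contain precipitate and the dye has entered the stacking gel. Wait for both, or flushing may remove your sample. The deposit does not mean the protein is lost.
4. Switch off, flush the wells, and replace the running buffer in the gel compartment to clear the obstruction and excess salt.
5. Finish the run and stain normally.

Evidence for this procedure is limited, and recovery is unmeasured. On your first cartilage gel, run a known protein mixture with and without guanidinium, several lanes apart, to reveal losses or shifts.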